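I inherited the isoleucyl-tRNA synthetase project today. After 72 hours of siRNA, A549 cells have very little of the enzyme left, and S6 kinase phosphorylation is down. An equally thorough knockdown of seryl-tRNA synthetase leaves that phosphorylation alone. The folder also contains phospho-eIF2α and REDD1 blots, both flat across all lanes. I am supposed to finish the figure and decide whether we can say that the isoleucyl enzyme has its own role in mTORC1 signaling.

Ordinarily I would cite the flat blots as evidence of intact translation, but neither measures a rate. Translation can fall without eIF2α phosphorylation, and REDD1 could hold steady if its degradation slowed. A loss of around 70% can go unseen. How often that happens is unknown, so I need counts.

At 72 hours I will label both knockdowns and non-targeting controls with [³⁵S]methionine/cysteine for two hours, with nutrients and serum present. Background wells get 100 µM cycloheximide half an hour earlier. From acid-precipitable counts per cell, I will compute (knockdown − background)/(non-targeting − background).

The seryl sample matters too. If it still translates normally, its normal signaling does not make our enzyme special. I should also deplete mTOR to estimate how much of any decline could follow from weaker signaling.

If synthesis drops, I will bracket that drop with cycloheximide for the whole 72 hours, changing drug and medium daily, then confirm with lactimidomycin. I will plot total S6 kinase alongside its fractional phosphorylation. A matching response leaves translation as a plausible cause. A different response points toward either selective regulator loss or a separate function.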